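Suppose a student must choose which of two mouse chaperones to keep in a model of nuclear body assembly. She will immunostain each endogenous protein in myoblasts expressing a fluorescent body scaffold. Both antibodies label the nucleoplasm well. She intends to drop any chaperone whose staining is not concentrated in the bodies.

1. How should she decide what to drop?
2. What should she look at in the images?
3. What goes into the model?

1. Test each antibody before dropping anything. Co-express the scaffold with a nuclear, epitope-retaining fluorescent fusion of each chaperone, then stain identically, using a separate colour.

2. Confirm nucleoplasmic staining, then check fusion-containing bodies. One p32 antibody stains its overexpressed fusion's diffuse pool yet misses its puncta. Scaffold staining cannot test hers.

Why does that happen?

Nobody knows. Epitopes might be unreachable or unrecognisable, or missing from artefactual puncta.

3. Blank staining means "no detectable enrichment" only if the antibody tracks the fusion in those bodies. Otherwise, keep that chaperone as undetermined.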